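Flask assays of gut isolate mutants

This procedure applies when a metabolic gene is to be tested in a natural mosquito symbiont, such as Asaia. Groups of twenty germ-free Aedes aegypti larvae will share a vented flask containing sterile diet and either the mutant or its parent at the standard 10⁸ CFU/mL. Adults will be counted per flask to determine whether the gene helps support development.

The standard density is heavy enough to conceal a defect. It does so for E. coli β-oxidation knockouts, which match wild type there but yield fewer adults from low inocula. Whether symbionts behave likewise is unknown, so check each isolate.

1. Give mutant and parent a low dose as well as the standard one, and include axenic flasks. Do this for every mutant, because following up only high-dose hits misses concealed defects.
2. Start at 10³ CFU/mL and plate the inoculum to verify it. Raise the dose if the parent supports development unreliably, since the comparison needs a dependable reference.
3. Feed flasks equally and record adults, timing, stalls and deaths, so that delay is distinguished from loss.
4. Count CFU in water over time and in larvae, including fourth instars, because emergence alone cannot identify poor colonization.
5. If development and counts are both poor, try an intermediate dose and resolve growth or colonization before inferring a metabolic role.
6. If the doses agree, report no sign of masking. If only the low dose shows a defect and counts are normal, adopt that dose and complement the gene.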